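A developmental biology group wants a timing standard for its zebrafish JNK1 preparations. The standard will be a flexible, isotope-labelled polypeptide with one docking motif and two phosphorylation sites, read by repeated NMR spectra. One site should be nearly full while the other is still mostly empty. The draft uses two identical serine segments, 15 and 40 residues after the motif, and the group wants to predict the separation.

Change the late site to threonine, keeping the matched flanks and the proline after each acceptor. The reason follows from how the curves arise.

If sites react independently under steady conditions, each fills according to dp/dt = k(1 − p), giving p = 1 − exp(−kt). The early site reaches 90% at t = ln(10)/k_fast. Substituting this time gives a late-site occupancy of 1 − 0.1^(1/r), where r = k_fast/k_slow. That is 68% for r = 2 and 21% for r = 10, so the standard needs a large ratio.

Tethering might seem to provide it, but JNK1 rates vary little over roughly 13 to 43 residues downstream. Identical segments should give r near 1 and fill together. Separation must come from the preference for serine and from the flanks, which can be the stronger influence. Moving a site upstream slows it so much that it may never finish.

These rules rest mainly on one scaffold, and findings elsewhere are mixed. Measure r with the zebrafish enzyme, then exchange the acceptors to check that the order follows them.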